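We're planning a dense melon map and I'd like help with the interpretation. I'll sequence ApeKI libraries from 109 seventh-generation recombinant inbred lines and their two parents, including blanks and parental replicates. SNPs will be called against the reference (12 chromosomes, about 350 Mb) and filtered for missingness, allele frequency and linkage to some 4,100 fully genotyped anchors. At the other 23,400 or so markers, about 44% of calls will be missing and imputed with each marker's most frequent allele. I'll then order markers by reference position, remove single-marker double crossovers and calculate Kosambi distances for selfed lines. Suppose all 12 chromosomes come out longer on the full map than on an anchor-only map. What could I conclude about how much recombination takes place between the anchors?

The main risk lies in the imputation. In these lines, each parental allele has a frequency near one half, so the commoner allele says almost nothing about an individual line. Roughly half the imputed calls will be wrong, or about 22% of all calls at the added markers.

Removing single-marker double crossovers catches isolated errors, but adjacent errors survive. If errors were independent, roughly 5% of neighbouring pairs would both be wrong, giving on the order of a thousand false segments per line. A line should carry only a few dozen real breakpoints, so even a small surviving fraction would dominate. The Kosambi function treats all of them as recombination.

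Real hidden crossovers cannot compete. The anchors average about 85 kb apart, roughly 0.3 to 0.4 cM, where double crossovers are very rare. Single crossovers between anchors are already counted, so accurate extra markers should add little length beyond chromosome ends and large gaps.

The longer chromosomes would therefore support no conclusion about extra recombination between anchors. Imputation alone should inflate all 12, probably many-fold. Use the anchor map for distances, and either leave calls missing or impute from each line's flanking genotypes with an error-tolerant hidden Markov model. Lengths should then fall back close to the anchor values.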